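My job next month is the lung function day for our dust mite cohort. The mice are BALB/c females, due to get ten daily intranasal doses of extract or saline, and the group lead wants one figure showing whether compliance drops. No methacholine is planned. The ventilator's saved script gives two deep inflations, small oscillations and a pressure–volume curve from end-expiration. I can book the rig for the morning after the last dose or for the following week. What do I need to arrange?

The script matters most, because as saved it could leave me with nothing to show. In this model, oscillometric compliance stays close to normal. The saved curve is a partial loop, starting with air in the lungs, and its slight change can be missed after a ten-day course. Compliance from a full-range loop, starting with degassed lungs, falls by roughly a third.

Could I just raise the peak pressure? No, the gap is there even when both loops reach 40 cmH₂O.

So I need an extra step, and since it is terminal it goes at the end. I'll run the saved script, confirm deep anesthesia, degas by oxygen absorption, ramp to 40 cmH₂O and bring the pressure down to −10 cmH₂O. Controls get the identical sequence.

I must also watch the legend. Poor reopening after collapse might contribute to the difference, and a lower value won't entitle me to write "stiffer tissue" or "impaired breathing."

As for timing, the deficit is known to be present one day after this regimen. I'll book that morning and build the figure around full-range compliance, named on the axis and declared as the primary outcome.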